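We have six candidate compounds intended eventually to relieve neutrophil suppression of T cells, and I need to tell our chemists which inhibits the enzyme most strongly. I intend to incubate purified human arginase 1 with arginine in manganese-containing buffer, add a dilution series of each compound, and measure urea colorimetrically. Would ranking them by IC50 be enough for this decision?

Yes, rank them by IC50. Arginase activity misleads when it is used to predict what neutrophil supernatant does to T cells, because supernatant with substantial activity can still boost proliferation. Your wells contain purified enzyme, and your question concerns that enzyme, so urea formation answers it directly. Hold pH, substrate concentration and preincubation time constant, and stay within the linear part of the reaction. Subtract enzyme-free blanks containing each compound, normalize to vehicle, and fit the curves. Send the chemists the compounds in order of increasing IC50.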